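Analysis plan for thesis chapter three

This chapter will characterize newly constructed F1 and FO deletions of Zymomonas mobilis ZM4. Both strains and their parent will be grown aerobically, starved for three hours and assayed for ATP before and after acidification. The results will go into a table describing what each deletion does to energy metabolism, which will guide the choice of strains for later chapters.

Deleting part of the synthase does not necessarily produce a clean whole-cell blank. Starved ZM4 lacking F1 shows no ATP rise with acid and only a weak fold rise with glucose, which needs no synthase, whereas ZM4 lacking FO responds to each.

Every starved strain will therefore also receive 5 mM glucose in parallel. The table will list absolute ATP per biomass before and after both pulses, flagging a mutant as an impaired blank if glucose gives a smaller gain and lower final level than in the parent. Each deletion will be reported as a phenotype in its own right, and neither will be subtracted.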